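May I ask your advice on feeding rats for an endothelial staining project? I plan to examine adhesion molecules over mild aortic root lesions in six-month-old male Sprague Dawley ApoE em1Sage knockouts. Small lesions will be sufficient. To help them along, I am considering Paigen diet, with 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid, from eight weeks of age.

That diet causes sudden death in young males of your line within about two weeks. Experience differs among labs, so anyone needing it should first check survival through matching in-house records or a monitored pilot of three or four rats for at least four weeks.

You can do without it. On normal diet, these knockouts avoid the early deaths and have high blood lipids and mild root lesions by six months. Order feed with 10% of calories from fat and no cholesterol or cholic acid, and enroll everyone without a pilot.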